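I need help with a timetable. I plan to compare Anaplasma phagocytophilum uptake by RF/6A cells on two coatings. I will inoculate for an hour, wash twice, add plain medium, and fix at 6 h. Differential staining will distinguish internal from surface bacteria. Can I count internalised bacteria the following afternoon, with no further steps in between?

The obvious concern is bacteria stuck to the outside, but your differential stain excludes those.

A lone endpoint can also miss something that has come and gone, much as manganese tracer brightens parts of a mouse brain and fades before the next day's scan. For that to happen, the loss must start before the sample is taken. With this organism in RF/6A cells, vacuoles begin releasing bacteria at about 18 h. That makes 26 h vacuole counts roughly fourfold low, unless 105 µM chloramphenicol is added at 16 h.

Your cells are fixed some twelve hours before release starts, and fixed vacuoles cannot resume development while awaiting the microscope. No blocking drug or extra time point is needed. Fix both sets at 6 h, store them cold, and count the next afternoon.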